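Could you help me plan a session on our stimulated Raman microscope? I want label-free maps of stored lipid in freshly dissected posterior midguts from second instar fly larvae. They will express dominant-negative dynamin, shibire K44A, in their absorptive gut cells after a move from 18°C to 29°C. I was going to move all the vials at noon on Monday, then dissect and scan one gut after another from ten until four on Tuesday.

Move the vials on Tuesday instead, staggered so that each gut is dissected about 6 hours after warming. In second instars, this construct loads most of the posterior midgut with droplets by then, but almost none remain at 24 hours. Your Monday start would have you scanning after the fat had gone.

Before the session, confirm the window with Nile red at 0, 6 and 24 hours, including driver-only larvae warmed identically. If the rise and fall appear only with mutant dynamin, start the transfers six hours ahead of each scanning slot.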